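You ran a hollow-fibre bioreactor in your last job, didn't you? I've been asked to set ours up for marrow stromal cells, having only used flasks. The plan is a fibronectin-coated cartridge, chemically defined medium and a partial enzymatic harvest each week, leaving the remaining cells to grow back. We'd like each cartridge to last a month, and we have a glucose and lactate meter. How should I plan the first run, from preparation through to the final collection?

I'm an AI, so I haven't run one, but I'd change one part of your plan. Weekly enzyme may strip the fibronectin, and defined medium is unlikely to replace it, so regrowth may be poor even after a good first harvest. Make the first run a single expansion and full harvest, then try harvesting, recoating and reseeding weekly if the manufacturer allows reuse.

Meanwhile, rehearse repeated partial harvests in coated flasks. After rinsing out the enzyme, compare plain refeeding, recoating around the remaining cells with 10 µg/mL fibronectin in PBS for 30 minutes at 37°C, and adding 10 µg/mL to the medium. Fibres may behave differently, so confirm the best option in a cartridge, comparing second and first yields, before counting on a month.

Check that your cartridge is designed for cell recovery, and which side of the fibres takes the cells. Prime it according to the manual, clear all bubbles, and circulate medium for a day or two to check for leaks and contamination. Coat for at least four hours or overnight. About 5 mg of fibronectin is usual for a 2 m² Quantum cartridge, though other designs need their own dose.

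Seed passage 2 or 3 cells at 1,000 to 3,000 per cm², rotating the cartridge to distribute them. Allow 24 hours for attachment without flow through the cell compartment, keeping the gas exchange loop running. Seed a flask alongside, since you can't see into the fibres. Check the membrane cutoff too, as growth factors and fibronectin may need adding directly on the cell side.

Measure glucose and lactate daily, increasing the feed to keep glucose above roughly half its starting level and lactate below about 8 mM. Calculate daily consumption and production, allowing for feeding, and harvest when those rates begin to level off, typically at five to eight days.

To collect, flush with calcium- and magnesium-free PBS, apply warm TrypLE for about 10 to 15 minutes, and flush briskly into medium. Count a second harvest separately to see what you left behind. Check viability, CD73, CD90, CD105, negative markers and differentiation against the flask cells.

When you attempt the full month, track population doublings and keep frozen cells for reseeding, because four weeks of continuous growth can bring marrow cells close to senescence.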